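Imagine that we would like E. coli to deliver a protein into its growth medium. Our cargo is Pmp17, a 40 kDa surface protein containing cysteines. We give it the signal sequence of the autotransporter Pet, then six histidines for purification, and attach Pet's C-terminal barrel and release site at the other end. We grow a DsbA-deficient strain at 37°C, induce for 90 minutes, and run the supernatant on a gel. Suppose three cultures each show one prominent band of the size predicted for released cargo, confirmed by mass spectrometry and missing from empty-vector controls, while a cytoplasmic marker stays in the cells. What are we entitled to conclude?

An autotransporter exports its cargo in stages. The signal sequence directs the chain through the inner membrane and is removed, the barrel enters the outer membrane and helps the cargo across, and cleavage at the release site frees it into the medium. Without DsbA, cysteines are less likely to form disulfide bonds in the periplasm that could obstruct the second crossing.

We might wonder whether six histidines just after the signal sequence hinder processing or transport. To overturn our reading, they would have to prevent export, yet we see a prominent band of the released size in all three cultures. Any loss caused by the tag is already included in that yield. An untagged version might give more, but we do not need one to establish that this construct works.

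Mass spectrometry and the empty-vector controls tell us that the band is our cargo. Its size indicates that it has been separated from the barrel. The retained cytoplasmic marker, together with a lane dominated by one protein, makes cell lysis an implausible source.

We can therefore conclude that the Pet signal sequence, barrel and release site support secretion of His-tagged Pmp17 into the medium in this DsbA-deficient strain within 90 minutes at 37°C. We have not tested whether the protein is natively folded or whether removing DsbA was necessary, but we have achieved the reproducible delivery we wanted.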